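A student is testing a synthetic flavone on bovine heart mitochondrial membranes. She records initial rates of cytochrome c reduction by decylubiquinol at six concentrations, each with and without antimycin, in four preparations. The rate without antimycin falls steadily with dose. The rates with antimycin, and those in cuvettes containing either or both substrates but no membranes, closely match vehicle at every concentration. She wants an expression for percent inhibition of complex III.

The usual approach subtracts the antimycin background B from the total T, and its flaw is that a redox-active compound can raise B alone, mimicking inhibition. Since activity is S = T − B, any change from vehicle is ΔS = ΔT − ΔB.

Here B matches vehicle throughout, and the flavone does nothing without membranes. Setting ΔB = 0 gives ΔS = ΔT, so the whole loss comes from the total, which supports inhibition. Ordinary subtraction is adequate. She should calculate 100 × (1 − S/S₀) for each preparation, where S₀ is its vehicle activity, and report means with confidence intervals.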